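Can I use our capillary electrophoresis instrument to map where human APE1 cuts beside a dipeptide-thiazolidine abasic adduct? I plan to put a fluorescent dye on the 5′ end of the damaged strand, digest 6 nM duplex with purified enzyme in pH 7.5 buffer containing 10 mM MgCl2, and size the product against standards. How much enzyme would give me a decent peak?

Each peak represents a strand that still carries the dye, so cleavage of contaminating abasic DNA gives the same 5′ product as incision at your adduct. In your buffer, even micromolar APE1 barely cuts the adduct, and you could end up mapping the contaminant.

Magnesium is the chief barrier, with pH playing a smaller part. Alongside your buffer, run 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA at 30°C, allowing for EDTA carryover. Titrate to the plateau, around 10–20 nM APE1, and then collect samples over 5–40 minutes. Extra enzyme will not help, most likely because the slow step comes after binding.

Measure loss of the adduct peak, and avoid heat denaturation before injection because the adduct is heat-labile. Include no-enzyme, enzyme plus 10 mM EDTA, abasic and lesion-free controls.

Finally, move the dye to the 3′ end. Assign the cut directly 5′ to the intact adduct only if you also find a peptide-bearing downstream fragment that is distinct from the abasic product.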